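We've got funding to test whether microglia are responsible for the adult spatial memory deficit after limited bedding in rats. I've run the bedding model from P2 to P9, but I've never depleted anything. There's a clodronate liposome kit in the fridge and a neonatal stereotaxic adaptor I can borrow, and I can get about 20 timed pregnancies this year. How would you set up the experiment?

I'd cross bedding (limited or normal) with clodronate, PBS liposomes, saline or no injection, asking whether depletion shrinks the deficit. Empty liposomes can alter newborn microglia, so they or surgery might compound the stress. Look for a similar deficit in all three controls.

1. Pilot on four litters. Practice with dye, then try 1 µL per ventricle at P1 under hypothermia. Count hippocampal Iba1 cells at P4, P9 and P21. Inject intrahippocampally if depletion is poor, or repeat at P4 if it fades early.
2. Randomize eight litters to each bedding condition, culled to eight pups, splitting treatments within litter and sex. This will only detect a large rescue.
3. Run your established spatial task blind, testing the bedding by treatment interaction with litter as a random effect.

Neonatal depletion itself can alter memory, locomotion and anxiety, so check normally reared rats and include an open field. Check that your kit is in date, was never frozen and includes control liposomes.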